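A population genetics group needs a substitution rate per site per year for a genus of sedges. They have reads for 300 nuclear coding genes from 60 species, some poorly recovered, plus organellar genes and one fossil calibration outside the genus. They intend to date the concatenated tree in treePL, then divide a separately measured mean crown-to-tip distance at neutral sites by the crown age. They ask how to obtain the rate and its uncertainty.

Re-date the genus under alternative alignments and sample filters before dividing by any age. The reason follows from how the numbers arise.

Reads are assembled, aligned and filtered, and branch lengths are fitted to the result. Let c be the crown depth and d the calibrated node depth, both in substitutions per site. Depth is roughly rate multiplied by time, so a calibration age T gives a crown age of t ≈ T × c / d. For neutral distance k, the desired rate is:

u = k / t ≈ (k × d) / (T × c).

Scaling both depths equally changes nothing. However, misaligned outgroups can stretch d, and fragmentary sedges can distort c, without rearranging the tree. If d alone shrinks by a quarter, t rises by a third and u falls by a quarter. Bootstraps only scatter around the ratio their source matrix provides. The procedure must therefore vary that matrix.

1. Produce two or more defensible alignments of the same data, including a codon-aware one, and recreate any earlier pipeline.
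2. Apply three per-sample gene cutoffs to each, perhaps 15%, 50% and 80% depending on recovery, sparing the taxa that define both nodes.
3. Holding T fixed, refit branches, cross-validate smoothing and date bootstraps for every matrix.
4. Give each organellar genome its own analysis, remaining wary of slow, sparsely recovered mitochondrial genes.
5. Trace non-overlapping intervals by comparing c/d, examining outgroup alignments and long tips, altering single steps, and rerunning on common taxa.
6. Vary T and the clock model on the highest-quality, youngest and oldest versions.
7. Tabulate each t and u with intervals. Present the highest-quality estimate within the full sensitivity range, which carries no 95% guarantee.

The algebra is approximate, and typical shifts are poorly documented, so only these runs will show the size and direction for the sedges. Calibrations closely bracketing the crown should reduce the movement.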